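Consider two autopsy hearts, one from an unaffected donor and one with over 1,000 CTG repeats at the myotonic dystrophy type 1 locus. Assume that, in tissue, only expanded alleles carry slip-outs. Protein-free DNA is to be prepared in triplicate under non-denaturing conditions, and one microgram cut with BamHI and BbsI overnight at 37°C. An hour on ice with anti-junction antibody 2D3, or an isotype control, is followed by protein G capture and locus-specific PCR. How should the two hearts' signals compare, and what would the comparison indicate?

Let's trace what produces a signal. The antibody recognises DNA junctions, the beads recover fragments bearing them, and PCR reports whether our locus came along. If the tissue had no slip-outs, we would expect similar low backgrounds with 2D3 and the isotype control, unless the preparation itself made junctions.

That possibility deserves a look, because a long repeat has many more ways to pair out of register than a short one, so an artefact would favour the patient. Stripping nucleosomes does release negative supercoiling. However, forming persistent slip-outs requires opening a substantial stretch of GC-rich duplex and re-pairing it with separated loops. We stay far below its melting temperature, and breaks and restriction cuts relax the torsion. Small transient openings should simply close in register, since that is the most stable pairing. With non-denaturing preparation, this is unlikely to supply much signal. The same barrier helps existing, well-separated slip-outs survive the overnight digest.

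Could other DNA give the signal? Junctions elsewhere in the genome may be captured, but digestion separates them from our locus and the PCR does not amplify them. Ordinary duplex sticking to beads will give some background, which the isotype control measures for each heart.

We also need to avoid hiding a real signal. A tract of over 1,000 repeats amplifies poorly, so our primers should detect a short flanking sequence on the same restriction fragment. That gives both hearts an equivalent target.

We should expect the myotonic dystrophy heart to show clear enrichment with 2D3 over its isotype control, while the unaffected heart stays near background. That would indicate junction-bearing DNA at the expanded locus, most reasonably slip-outs already present in the tissue. It would not tell us how many slip-outs each molecule carries, or whether they cause repeat instability.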